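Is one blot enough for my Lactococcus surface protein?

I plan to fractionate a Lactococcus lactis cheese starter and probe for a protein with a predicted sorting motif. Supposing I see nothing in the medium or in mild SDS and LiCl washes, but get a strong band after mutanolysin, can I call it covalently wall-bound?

Run a strain lacking every sortase beside your wild type. In Enterococcus faecalis, the pilin EbpC can give your expected pattern with no sortases present, which is reason to check in Lactococcus.

Blot the medium, washes and digests from both strains together at equal cell equivalents, confirming that the washes work and the cells have not lysed. A shift into the mutant's medium or washes supports sortase-dependent anchoring, even if much remains in the digest. Until you see one, write "tightly cell-associated and released by wall digestion."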